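# Viscous semen can defeat a spiral cell sorter even after heavy dilution

A spiral inertial sorter tuned on washed cells can fail on a raw, viscous sample while the target cells still behave normally. This happens with unwashed human semen in a double-spiral chip that sends sperm outward and larger particles inward. In highly viscous semen, even diluted 50-fold, leukocyte-sized 10-µm beads shift outward, and most leave with the sperm on the first pass. The sperm keep their usual position. Dilution followed by a single pass therefore gives good sperm recovery with little bead removal.

When the sperm fraction is recirculated, separation is poor for the first one or two passes and then recovers. Four passes remove nearly all the beads and keep most of the sperm, although bead removal remains slightly below what four passes achieve with low-viscosity semen.

One possible reason is that gel-like material displaces beads from the inner wall until repeated passes break it up and discard it. Alternatively, the whole fluid may stay viscoelastic until shear or time weakens it. Recirculation helps in either case.

The bead shift also occurs at intermediate viscosity, but rescue by recirculation is established only for highly viscous semen. How far the pattern holds across donors, in other spiral geometries, or for real leukocytes in unwashed semen isn't established, so don't assume that a different chip is immune.

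To see whether your setup is affected, spike fluorescent 10-µm beads into a spare aliquot of your most viscous semen at working dilution and into plain medium, and run each once at the same flow. A much larger bead fraction at the sperm outlet with semen reveals the problem.

## What to do

- Grade liquefied semen by its dripping thread length: up to 2 cm is low viscosity, 2–4 cm is intermediate, and over 4 cm is high.
- For highly viscous samples, recirculate the outer output and discard the inner output each time. Four passes at 50-fold dilution and 2 mL/min per channel work in this design. This is also the first thing to try for intermediate samples.
- Start with enough fluid to stay above your system's dead volume, since four passes reduce 50 mL to about 3 mL.
- Judge separation by contaminant carryover as well as sperm recovery.

In this design, expect a single pass to work well for washed cells, or for low-viscosity semen diluted 50-fold. For highly viscous, unwashed semen, plan on about four passes from the start, and keep going when the first looks like a failure.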